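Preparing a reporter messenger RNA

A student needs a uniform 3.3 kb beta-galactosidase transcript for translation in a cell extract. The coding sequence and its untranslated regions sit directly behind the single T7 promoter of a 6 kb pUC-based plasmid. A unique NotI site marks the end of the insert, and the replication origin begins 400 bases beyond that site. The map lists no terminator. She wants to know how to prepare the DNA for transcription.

Most people would linearize with NotI and make run-off RNA, and that is the right choice here.

Long transcripts need a different design when they extend through a pUC-type origin, which can stop about half of the T7 polymerases crossing it despite carrying no terminator annotation. In this plasmid, however, the template ends at 3.3 kb, whereas the origin would not be reached until 3.7 kb. The polymerase runs off first. The origin remains on the linear DNA, but it is harmless outside the transcribed region, so there is no reason to reclone or remove the backbone.

The student should digest the plasmid to completion, confirm linearization on an agarose gel, and clean up the DNA. Complete cutting matters because surviving circles allow transcription to continue into the vector. She should then transcribe a small amount, treat it with DNase, and run it on a denaturing gel beside an RNA ladder. If she sees one band near 3.3 kb, she can scale up.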